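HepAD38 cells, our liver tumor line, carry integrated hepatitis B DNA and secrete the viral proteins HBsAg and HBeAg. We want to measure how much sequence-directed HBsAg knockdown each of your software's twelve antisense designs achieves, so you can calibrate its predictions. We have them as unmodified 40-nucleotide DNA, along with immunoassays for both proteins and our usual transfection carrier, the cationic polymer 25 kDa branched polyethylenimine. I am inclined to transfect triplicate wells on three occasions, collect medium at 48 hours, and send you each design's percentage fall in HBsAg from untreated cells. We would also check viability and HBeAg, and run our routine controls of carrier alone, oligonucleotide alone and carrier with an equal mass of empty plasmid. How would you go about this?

Nine wells across three occasions should give adequate precision. If results vary by around 15% between occasions, the mean has a standard error near 9%, enough to separate strong designs from weak ones. Protein secreted before knockdown begins will dilute the effect somewhat, but a six-hour lag is only an eighth of your collection window and applies to every design.

Polyethylenimine toxicity could lower HBsAg too, but losing a fifth of the cells would lower both antigens by about a fifth and show up in viability. Your existing checks cover that.

The harder question is whether any control resembles the actual treatment. A five-kilobase plasmid contains 10,000 nucleotides, so an equal mass of 40-mers has the same charge but 250 times as many molecules, all single-stranded, which pack and release differently. Naked unmodified DNA is degraded in serum within hours and barely enters cells, while carrier alone forms no DNA complexes. None of these tests short DNA delivered inside the cell. Yet one microgram per milliliter is about 80 nanomolar, or roughly a hundred million molecules per cell. Even 1% uptake would far outnumber the viral transcripts, leaving plenty for other interactions.

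That matters for HBsAg in particular, because nucleic acid polymers around forty nucleotides long can block its secretion regardless of sequence. Those are normally phosphorothioates, but polyethylenimine protects unmodified DNA, so your complexes might do something similar. HBsAg could then fall substantially with normal viability, steady HBeAg and clean controls, and I would be calibrating on an effect unrelated to base pairing. HBeAg cannot settle this alone, since its transcript overlaps the HBsAg messages and may also be cut.

I would run your experiment with two or three scrambled, non-targeting, unmodified 40-mers on every plate, matched for base composition, dose and carrier ratio. Please send each design's fall relative to those, along with the raw values for both antigens. I am unsure how large the sequence-independent effect will be, but confident that comparison with untreated cells cannot separate it out.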